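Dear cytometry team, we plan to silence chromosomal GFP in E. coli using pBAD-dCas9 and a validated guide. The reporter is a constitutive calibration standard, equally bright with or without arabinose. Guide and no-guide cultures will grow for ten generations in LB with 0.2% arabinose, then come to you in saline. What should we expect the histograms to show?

Dear colleague,

People usually worry about leftover GFP, but ten generations will dilute it about a thousandfold.

A subtler question is whether something in both tubes dims the control, narrowing the gap you want to see. That occurs with the carbon-utilization gene gusA, whose activity falls in 0.2% arabinose, probably through catabolite repression. Those experiments are best started on leaky dCas9 expression alone. The problem requires a target that responds to the sugar, though, and your standard keeps its brightness.

Expect a bright no-guide peak and a guide peak shifted well toward autofluorescence. Keep the 0.2% arabinose, subtract autofluorescence as usual, and report the ratio of the medians as your knockdown.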